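When does a cell's marker stop telling the truth? In plant roots, a red fluorescent protein meant to stay in one cellular compartment can partly end up loose and seep into adjoining cells. These then glow as though they had switched on the gene themselves.

In mixed immune cultures, natural killer cells collect CD3, a T cell badge, by touching activated T cells. An instrument told to reject everything wearing that badge throws out real killer cells. In both cases, the marker has parted company with its source and remains detectable.

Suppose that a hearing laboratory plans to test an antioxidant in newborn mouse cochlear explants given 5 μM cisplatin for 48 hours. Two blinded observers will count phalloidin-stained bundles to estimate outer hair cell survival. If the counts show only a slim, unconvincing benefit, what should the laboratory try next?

The bundle is the badge here, and the cell body its source. This marker stays put, but cisplatin can decapitate a hair cell, leaving a bundle over no body. Expect that in roughly 7% of cells. Both observers would overestimate survival, and if remnants are commoner without the antioxidant, its benefit would look too small.

Before changing doses, repeat with phalloidin plus an antibody to myosin VIIa, which marks cell bodies. Inspect each optical section from the surface downward. In every group, count a bundle as an intact survivor only when it joins a body, then see whether the gap widens.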